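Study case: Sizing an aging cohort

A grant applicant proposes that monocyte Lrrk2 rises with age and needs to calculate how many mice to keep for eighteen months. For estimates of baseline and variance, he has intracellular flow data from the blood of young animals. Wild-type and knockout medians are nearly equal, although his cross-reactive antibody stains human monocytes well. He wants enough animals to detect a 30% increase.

Cultured macrophages from mice have only about a fifth of the LRRK2 found in those from humans, and mouse staining can disappear into background.

**Question 1. Can these data support his calculation?**

They cannot. Specific signal is the sample median minus the knockout median, and his is near zero. A 30% increase in that number mostly scales noise. Scarce protein is the likely explanation, so a new clone may do no better.

**Question 2. What should he do before committing the cohort?**

He should obtain BAC transgenics with unmutated mouse Lrrk2 under its own promoter (JAX 012466), whose macrophages attain human-like amounts. After titrating the antibody on spleen, he should measure blood monocytes beside knockouts and nontransgenic littermates. The mean and spread of knockout-subtracted transgenic values then inform the size of a transgenic cohort with age-matched knockouts. This pilot also tests an approach that has little published support.

**Question 3. What could he then claim?**

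He could describe aging under Lrrk2 overexpression, which may alter the cells. Claims about native levels would call for immunoblots of sorted wild-type monocytes.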